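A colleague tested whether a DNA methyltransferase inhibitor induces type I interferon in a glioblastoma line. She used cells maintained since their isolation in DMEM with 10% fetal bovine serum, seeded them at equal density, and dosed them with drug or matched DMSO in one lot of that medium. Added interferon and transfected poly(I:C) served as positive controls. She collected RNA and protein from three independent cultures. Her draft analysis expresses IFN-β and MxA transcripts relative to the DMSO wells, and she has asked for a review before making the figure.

Her choice of reference is sound, and she should finish the analysis as drafted.

A vehicle well can mislead when the growth supplement itself stimulates the pathway. Human platelet lysate can do this in glioblastoma cells, raising phospho-IRF3, phospho-STAT1 and interferon-related transcripts before any drug is added. Cells grown in lysate therefore need to be moved into fetal bovine serum and have their baselines compared. Her cells have been in bovine serum since isolation, so they have no lysate exposure to recover from. An adaptation period or an extra medium comparison would add work without answering anything she needs to know.

For each culture, she should subtract the reference gene Ct from the target Ct to obtain ΔCt. Subtracting the DMSO ΔCt from the drug ΔCt gives ΔΔCt, and fold induction is 2^(−ΔΔCt). Statistics belong on the ΔCt values, with cultures as the replicates. As in any such assay, she should confirm that interferon raised phospho-STAT1 and MxA, and that poly(I:C) raised IFN-β. She can then report induction over DMSO.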